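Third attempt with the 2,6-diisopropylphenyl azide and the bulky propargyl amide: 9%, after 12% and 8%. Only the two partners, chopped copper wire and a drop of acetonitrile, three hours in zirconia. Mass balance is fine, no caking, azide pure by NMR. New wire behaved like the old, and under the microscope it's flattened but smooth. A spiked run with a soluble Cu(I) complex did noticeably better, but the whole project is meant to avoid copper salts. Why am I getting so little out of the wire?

Most likely the wire is releasing too little active copper for such a hindered pair. Flattened but smooth means it is deforming with little wear or etching, and the Cu(I) spike points the same way. I'd consider three causes, in this order:

- Too little metal is becoming available Cu(I). Add one equivalent of sodium ascorbate. A reductant sounds unnecessary with copper metal, but it may release Cu(I) from the surface oxide and keep it reduced, though that mechanism is unproven. Failing that, build up oxide by premilling in air with a drop of water, skipping any acid wash. Adding 5 mol% TBTA can also mobilise and stabilise Cu(I) without a copper salt.
- The cycloaddition is slow even with enough catalyst. Bulky pairs can need six to eight hours of milling. Alternatively, leave the milled mixture on the copper overnight, warming gently only if the azide's DSC data allow it.
- There is too little fresh surface. Replace the wire with about one equivalent of fine copper powder, or sand it and premill it with silica for 30 minutes before adding the reactants.

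To tell them apart, run small reactions for your usual three hours: wire plus ascorbate first, then, if needed, powder, wire aged overnight in damp air, and ordinary wire plus TBTA. Measure the acetonitrile, starting at 0.25 µL per mg of reactants, since a drop can lubricate a small charge enough to suppress wear. Take an NMR sample immediately and another the next morning, quenching each with aqueous EDTA so it can't keep reacting.

A gain with ascorbate, especially with visible etching, points to Cu(I) supply, as does one with aged wire or TBTA. A gain with powder points to surface area. A large overnight gain means you can substitute standing time for milling. Check that your azide assessment covers longer runs, powder or abrasive before using them.

My bet is on ascorbate with longer milling, so compare three, six and eight hours and continue while conversion rises. Next I'd try powder, perhaps with TBTA. If that works but you need recoverable pieces, move to roughened copper balls. If everything stays low, try 5 to 10 mol% Cu2O, provided the project allows an oxide, or report this pair as a limit of the method alongside the spiked result.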